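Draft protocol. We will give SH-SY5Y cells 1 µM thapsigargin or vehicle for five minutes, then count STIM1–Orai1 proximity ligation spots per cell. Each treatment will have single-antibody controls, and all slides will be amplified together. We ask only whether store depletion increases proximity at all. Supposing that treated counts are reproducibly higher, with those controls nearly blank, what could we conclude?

Comments. Nonspecific background would be the usual objection, but nearly blank controls would answer it.

You are counting objects that gather closely, and neighbours too close to resolve get scored as one. That may be why STIM1–Orai1 spots enlarge without multiplying in some labs, while counts rise in others. To mislead you, however, merging would have to hide the increase, or you would have to need its size. Crowding in treated cells can only pull their count down, so a rise that survives it answers your question.

1. Count spots as drafted, using one threshold per experiment.
2. Check that the rise holds across your own independent replicates.
3. If it does, report that depletion increases proximity, without equating spots with complexes.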